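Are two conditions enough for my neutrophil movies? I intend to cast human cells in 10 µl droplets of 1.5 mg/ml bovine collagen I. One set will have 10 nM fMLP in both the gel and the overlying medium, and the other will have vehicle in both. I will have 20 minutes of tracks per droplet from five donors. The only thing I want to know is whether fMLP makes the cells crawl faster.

Yes, those two conditions are enough, and the ordinary comparison is the right one.

There is a complication in this assay when people measure direction. Human neutrophils drift slightly outward even with equal attractant in gel and medium, so subtracting that control from an outward gradient response could hide weak chemotaxis. It remains unsettled whether the drift reflects a gradient created by adsorption to collagen or a bias that needs no gradient. You are asking only about speed, however, and comparing uniform with attractant-free droplets answers that under either explanation.

Here is how to run it.

1. Split each donor's cell preparation between the two conditions, so that donor differences do not get mixed up with the treatment. Match the cell density, collagen batch and vehicle concentration.

2. Cast the droplets with fMLP or vehicle already in the gel, and give both sets the same gelation time, such as 25 minutes.

3. Add the matching medium and immediately begin your 20-minute recording. Hold the temperature, frame interval and analysis window constant. The frame interval matters because sparser images miss turns and make paths look shorter.

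4. Apply the same tracking rules to both sets. Expect the vehicle cells to barely move, and keep living cells that stay put, since discarding them would inflate the baseline.

5. Calculate each cell's speed as its total path length divided by the time tracked. Average within each droplet, and then across droplets for each donor and condition.

6. Subtract the vehicle mean from the fMLP mean for each donor. Show all five paired differences and their mean with a confidence interval, counting donors as the replicates.

Go ahead with your two sets of droplets, and if the paired comparison shows a consistent increase, report that fMLP raises crawling speed.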